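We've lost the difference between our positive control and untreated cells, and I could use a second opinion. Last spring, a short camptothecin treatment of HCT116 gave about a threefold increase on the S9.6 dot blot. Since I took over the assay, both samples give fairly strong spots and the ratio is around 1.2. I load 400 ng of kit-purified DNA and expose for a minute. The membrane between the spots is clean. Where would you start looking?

I'd start with saturation. Strong spots from 400 ng and a one-minute exposure could easily compress a threefold difference to 1.2, and the clean membrane argues against poor blocking or washing.

One blot can separate most of the possibilities. Spot twofold dilutions of your existing samples from 400 to 25 ng, alongside aliquots treated with RNase H, with RNase III plus T1, or with all three. Take exposures from one second to a minute, and include last spring's DNA if any survives.

1. If the difference returns at lower loads or shorter exposures, it was saturation. Work where halving the DNA halves the signal, often around 50 to 200 ng. The membrane or substrate can be limiting even without saturated pixels.
2. If the signal resists RNase H but falls with III and T1, contaminating RNA may be masking the difference, since S9.6 also binds double-stranded RNA, which can survive a kit's RNase A step. Make that digestion routine, clean up and quantify by Qubit, then count only the signal that adding RNase H removes from each sample. Check whether your predecessor used an RNase step that never reached the written protocol.
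3. If the signal is linear and RNase H-sensitive but still equal, suspect the treatment. Camptothecin-induced hybrids can peak within minutes and then fade, and the drug's effect reverses quickly on washout. Try a fresh DMSO stock at 10 µM for 5, 10, 30 and 60 minutes on subconfluent cells. Add it to medium just before use, since it loses activity there, and lyse directly in the dish. A γH2AX western at an hour will confirm that the drug works.
4. If a dsDNA antibody or methylene blue shows uneven spots, loading may be hiding the increase. Remeasure the DNA and normalize to that signal.

Should all of those check out, compare the kit and antibody lots with last spring's, try a gentle proteinase K and phenol extraction, and thaw an early-passage vial. It's also worth asking for the original raw image, which may show the exposure actually used.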